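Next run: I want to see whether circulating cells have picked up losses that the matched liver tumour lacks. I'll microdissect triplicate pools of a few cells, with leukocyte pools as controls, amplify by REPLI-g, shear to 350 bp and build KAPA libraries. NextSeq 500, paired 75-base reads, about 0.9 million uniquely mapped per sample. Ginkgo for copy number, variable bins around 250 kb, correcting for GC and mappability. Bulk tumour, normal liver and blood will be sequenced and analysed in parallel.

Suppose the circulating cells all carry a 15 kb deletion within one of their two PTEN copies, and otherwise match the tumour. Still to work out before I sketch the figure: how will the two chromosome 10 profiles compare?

The obvious sketch has the circulating cells dipping from two copies to one at PTEN, on 10q23, while the tumour stays level. But could such sparse, binned counts hide a real loss of this size?

Spreading 0.9 million reads over roughly 11,000 bins gives about 80 reads per bin. The deletion removes one of two copies across 15 of 250 kb, lowering that bin by 3%, to a copy number of about 1.94. That is two or three reads, against counting noise of about nine, before REPLI-g adds its own unevenness. Combining the triplicates still leaves at least 6% noise, and Ginkgo needs several shifted bins to call a segment. The controls cannot supply the missing resolution, and a read pair spanning the junction is unlikely at this depth.

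Finding this deletion would take deep targeted sequencing across PTEN, or junction PCR if the breakpoints are known. I'll draw the two chromosome 10 profiles as matching, with more scatter in the amplified pools and no visible PTEN dip.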